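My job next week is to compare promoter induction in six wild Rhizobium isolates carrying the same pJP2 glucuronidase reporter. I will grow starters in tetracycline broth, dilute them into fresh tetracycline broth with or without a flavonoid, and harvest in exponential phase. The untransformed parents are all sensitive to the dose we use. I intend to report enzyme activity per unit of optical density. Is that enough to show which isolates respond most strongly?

I would worry if these cultures were going to grow without antibiotic. Some wild rhizobia lose the pJP2 derivative pGM01 under those conditions, despite its par genes. If my reporter were lost too, empty cells would add turbidity without making enzyme, and I would underestimate activity.

But tetracycline is present from starter to harvest, so any cell that drops the plasmid cannot go on multiplying. Retention after unselected growth has no bearing on this assay. I will subtract the blanks, normalise activity to optical density, and compare induced with uninduced cultures as planned.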